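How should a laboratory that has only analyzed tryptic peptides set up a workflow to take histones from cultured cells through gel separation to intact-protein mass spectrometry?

Use acid extraction, SDS-PAGE, passive elution and reversed-phase LC-MS, practicing first on commercial histones.

1. Lyse about five million cells in cold PBS with 0.5% Triton X-100, protease inhibitors and 5 mM butyrate to preserve acetylation. Pellet the nuclei.
2. Extract in 400 µL of 0.2 M sulfuric acid for two hours on ice. Clarify, precipitate with 25% TCA, and wash twice with cold acetone.
3. Run 5 to 10 µg per lane on a 15% gel and stain with aqueous Coomassie without fixing.
4. Crush the bands, shake for 20 minutes in 0.1% SDS with 100 mM ammonium bicarbonate, and filter.
5. Remove SDS with 25% TCA (30 minutes on ice), spin cold, wash twice with cold acetone and air-dry. Dissolve in water or, if necessary, a little ice-cold 80% formic acid, immediately diluted tenfold. Acetone precipitation of this basic eluate can lose H1 and add adducts even when cold, and methanol/chloroform/water can also lose histones.
6. Inject 100 to 500 ng onto a 300 Å C4 capillary column, running 20 to 50% acetonitrile in 0.1% formic acid over 45 minutes.
7. Acquire at 120,000 resolution if available, using ETD to localize modifications. Deconvolve with FLASHDeconv and search with TopPIC.

Run unprocessed extract alongside to expose artifacts, since oxidation (+16), formylation (+28) and sulfate or alkaline acetone adducts (+98) complicate assignments. Check each histone's recovery on a gel, since TCA can favor H1 over H4. Acetylation and trimethylation differ by only 0.036 Da, so distinguishing them needs fragment masses.

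If the gel is optional, inject the redissolved extract directly. Reversed-phase chromatography separates the histone families with better recovery.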